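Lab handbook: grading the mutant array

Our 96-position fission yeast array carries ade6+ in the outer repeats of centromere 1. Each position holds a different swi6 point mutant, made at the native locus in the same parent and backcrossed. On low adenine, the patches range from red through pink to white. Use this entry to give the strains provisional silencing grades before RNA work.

1. Check what differs between strains. Deletion libraries are shortlisted by growth without adenine because unrelated deletions may change pigment independently of silencing. Here only swi6, a known silencing gene, varies, so grade by colour as usual.
2. Pin replicates on 10 mg/L adenine beside the parent and swi6Δ, because shade depends on the plate and incubation time.
3. Record red as silenced, pink as partly derepressed and white as strongly derepressed, because more Ade6 means less pigment.
4. Take representatives, including pinks, to RT-qPCR, because colour is only semi-quantitative.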